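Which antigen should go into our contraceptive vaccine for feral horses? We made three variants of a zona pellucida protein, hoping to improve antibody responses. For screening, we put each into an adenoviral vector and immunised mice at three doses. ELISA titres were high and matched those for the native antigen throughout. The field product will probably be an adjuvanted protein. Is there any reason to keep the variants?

Yes, keep them until you have compared them as proteins. Adenovirus can drive such abundant expression that a mediocre antigen performs as well as a better one. Your three doses do not rule this out, because less vector may simply mean fewer transduced cells, each still producing plenty. That mechanism is a hypothesis and the evidence behind it is narrow, so check with your own antigen.

Pilot the native protein in mice, starting at 5 µg in squalene emulsion. Adjust until titres are clearly detectable but well short of those the vector gave. Then run all four proteins side by side, initially planning for about ten mice each. Refine that number with n ≈ 16(s/log10 F)², where s is the standard deviation of log10 titres and F is the fold gain you care about. Add animals to allow for three comparisons.

Coat every ELISA plate with native antigen, and report variant-to-native ratios with confidence intervals. Discard variants whose intervals exclude a useful gain. For a repeatable winner, confirm folding with conformation-specific antibodies. Contraceptive efficacy in horses will need its own test.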